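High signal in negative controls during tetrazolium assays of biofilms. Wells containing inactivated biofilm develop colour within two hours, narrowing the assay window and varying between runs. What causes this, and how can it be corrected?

The likeliest cause is incomplete inactivation. Biofilms tolerate treatments that kill planktonic cells, and cells that no longer form colonies can still reduce tetrazolium, particularly after UV, azide or antibiotics. Differences in thickness then produce variation between runs. Treat with 70% ethanol or 4% formaldehyde for 30 to 60 minutes, covering any growth on the walls, and wash three times.

If you use sodium azide, preservative doses can be far too low, and inhibition reverses on washing. Some biofilms need several percent, so titrate 0.5 to 10% (w/v) for two hours against fixed wells and keep it present during the assay. It is highly toxic, so use a hood and avoid acids.

Next comes chemical reduction by rich medium, ascorbate, thiols or test compounds retained in the matrix. Wash thoroughly and run the assay in PBS, adding about 0.2% glucose if the live signal is weak. The reagent itself can also develop colour with light, age or excess electron mediator, so use fresh solution, add menadione or PMS immediately before use and incubate in the dark.

One plate separates these causes. Compare reagent alone, reagent with sterile medium and the inactivating agent, the current control, and washed, autoclaved biofilm grown separately. Colour in reagent alone indicates deterioration or contamination, while extra colour with medium and agent indicates chemical reduction. If only the current control colours, activity has survived. Colour in autoclaved material points to the biomass or compounds bound to it.

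Subtract any small, stable remainder using matched killed wells, and try reading at 30 to 60 minutes, when separation may be better. If background stays high, switch to colony counts or an ATP assay.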